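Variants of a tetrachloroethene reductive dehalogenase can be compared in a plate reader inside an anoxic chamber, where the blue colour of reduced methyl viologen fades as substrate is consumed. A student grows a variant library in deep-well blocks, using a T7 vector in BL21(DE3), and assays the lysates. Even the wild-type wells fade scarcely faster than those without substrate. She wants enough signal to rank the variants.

Longer readings cannot replace missing active enzyme, whatever the detector. Rebuild the library under trc in DH5α, a host that can markedly outperform BL21(DE3) without any added transporter. Also supply the B12 uptake genes btuCEDFB on high-copy pRSFDuet. Its T7 promoters look useless in this strain, yet it can give about twice the cobalt incorporation and activity. These gains are not established for every dehalogenase. Before transferring the library, test the wild type in both hosts with matched plasmids, include an empty-helper control, and compare blank-corrected rates per amount of cells.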